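A hasty reader sees malaria cysts in a mosquito's gut and marks the insect as soon to be infectious. In the heat that is often wrong, because many such infections stop before reaching the salivary glands. The general point is that a milestone counts eventual failures along with successes.

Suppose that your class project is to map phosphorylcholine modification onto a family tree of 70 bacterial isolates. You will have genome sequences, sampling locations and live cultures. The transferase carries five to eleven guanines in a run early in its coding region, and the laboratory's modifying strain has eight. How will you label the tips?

Labels taken from sequence record a milestone, so they may include isolates that never finish the job. Match the parts:

- The gut cyst corresponds to an intact frame.
- Parasites in the glands correspond to modified protein.
- Overestimated infectiousness corresponds to branches wrongly labelled active.

Remember that an in-frame change still alters the enzyme. One transferase loses detectable activity on gaining a single glycine, and the cause is unknown. Label eight ON where the gene otherwise matches, and six, seven, nine and ten OFF. Give five and eleven a third label, "unresolved". Replace it only after assaying several independent isolates of each length, together with active and frameshifted controls.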